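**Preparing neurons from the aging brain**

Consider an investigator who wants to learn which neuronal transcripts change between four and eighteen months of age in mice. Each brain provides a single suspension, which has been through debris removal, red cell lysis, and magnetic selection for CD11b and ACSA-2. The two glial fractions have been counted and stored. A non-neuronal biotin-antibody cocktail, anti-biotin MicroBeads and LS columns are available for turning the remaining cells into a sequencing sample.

Establish purity and yield on pilot brains, and add further depletion where the markers call for it. Negative selection never identifies a neuron; it simply lets unlabeled cells pass. Although the cocktail can achieve at least 90% purity, endothelial cells or oligodendrocytes may escape, and unequal escape at the two ages would be mistaken for neuronal aging.

**Separation.** The buffer is ice-cold DPBS containing calcium, magnesium and 0.5% BSA. Centrifuge the cells (300 × g, 10 minutes, 4°C) and take up the pellet in 80 µL. Incubate with 20 µL of cocktail for 5 minutes at 2–8°C. With no intervening wash, add 20 µL of anti-biotin MicroBeads for another 12 minutes at that temperature. Dilute to 500 µL, apply to a rinsed LS column in its magnet, and keep the effluent together with two 1 mL washes.

**Purity.** Use RT-qPCR to compare endothelial Pecam1 and Cldn5 with neuronal Map2 and Tubb3. Include Olig2, Gfap and Aif1 for glia, and Kcnj8 and Rgs5 for pericytes.

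**Correction.** Where endothelium persists, include 10 µL of CD31 MicroBeads with the anti-biotin beads. Where oligodendrocytes persist, try removing them with anti-O4 MicroBeads ahead of the cocktail. Neither addition targets pericytes.

**Verification.** Experience differs among laboratories, and the benefit of CD31 beads has not been quantified. Divide one suspension and give the beads to only half. Every cycle gained in Ct(Cldn5) − Ct(Map2) indicates about twofold less relative endothelial signal. Adjust the dose if necessary, watching for neuronal loss.

**Libraries.** Recovery ranges from tens of thousands of cells to hundreds of thousands or more, so measure it. Standard libraries require around 100 ng of RNA. If either age provides less, prepare both with the same low-input method, accepting that rare transcripts may go undetected. When representative neuronal subtypes matter, consider sorting nuclei.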